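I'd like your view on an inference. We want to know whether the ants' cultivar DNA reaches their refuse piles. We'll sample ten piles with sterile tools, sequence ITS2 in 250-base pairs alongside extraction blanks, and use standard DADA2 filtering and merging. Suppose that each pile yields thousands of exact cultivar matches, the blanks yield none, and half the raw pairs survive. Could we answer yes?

Losing half your data does catch the eye, since attrition that favours some members of a mixture gives a false picture of the whole. Refuse could well contain Trichoderma, whose reads can become unreliable halfway through and be thrown out unless window-trimmed. It might dominate a pile and never show up, leaving the cultivar's percentage much too high.

To mislead you, though, that loss needs a claim about proportions, or about something being absent. You are asking only whether one organism's DNA is present. Rejecting another fungus's reads cannot manufacture thousands of cultivar sequences, and restoring them would leave your evidence standing.

You could answer yes. Run the standard pipeline, and report that cultivar DNA was detected in all ten piles and in none of the blanks.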